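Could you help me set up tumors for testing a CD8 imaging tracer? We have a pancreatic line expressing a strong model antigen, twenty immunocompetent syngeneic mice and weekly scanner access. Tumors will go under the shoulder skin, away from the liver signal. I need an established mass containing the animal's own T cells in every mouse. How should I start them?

The response you want to observe can also destroy the thing you want to observe it in. Grafts are vulnerable while establishing, even when large numbers of cells go in, but a response held back briefly can return later, probably because its stimulus persists.

Here, early CD8 cells may reject tumors and leave you short of animals to scan. So remove them temporarily, although they are your tracer's target.

Inject 2.5–5 million cells and give 200 µg of depleting anti-CD8 intraperitoneally that day, once only. This can give tumors in every mouse. Confirm depletion and recovery in blood, and scan at about three weeks, expecting plentiful CD8 cells bearing exhaustion markers. If you later image immunotherapy responses, add undepleted treated mice and compare CD103 on tumor-specific cells, since interrupting the implantation response can prevent later cures.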